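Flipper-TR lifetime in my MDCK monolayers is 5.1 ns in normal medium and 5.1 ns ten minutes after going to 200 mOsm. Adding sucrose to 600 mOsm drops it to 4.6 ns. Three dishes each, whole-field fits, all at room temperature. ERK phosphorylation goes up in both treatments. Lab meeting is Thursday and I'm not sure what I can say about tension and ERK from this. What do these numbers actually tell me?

You can say that hypertonic medium lowers Flipper-TR lifetime, consistent with lower membrane tension, and that ERK responds to both treatments. You can't yet say that tension drives ERK or rule it out. A 0.5 ns drop is substantial if all three dishes agree, though the probe reports lipid packing, so tension is an inference.

The unchanged value at 200 mOsm most likely means you looked too late. Cells unfold spare membrane and regulate their volume within minutes, while ERK phosphorylation can outlast its trigger. Whole-field fits could also hide a local change by mixing junctions with internalised dye. Or the shock may simply be too mild, since tension can stay nearly flat until dilution exceeds what the cells can buffer. That threshold is uncertain and varies with cells and conditions, so check it in your monolayers.

Before Thursday, refit your existing images with a junction mask and plot each dish separately. If you can run one experiment, follow the same field every 30 to 60 seconds through the switch, keeping dye concentration and temperature constant. An early rise that fades would confirm recovery. If it stays flat, try 120 to 150 mOsm, then lower if needed, and use the mildest dose that reproducibly raises lifetime. Follow up with phospho-ERK at 0, 2, 5, 10 and 20 minutes under matching conditions.

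For the slide, I'd write: "ERK is activated by both shocks, with no detectable lifetime increase at ten minutes of swelling." The two shocks may well reach ERK by different routes, since both also change volume, crowding and ion concentrations.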